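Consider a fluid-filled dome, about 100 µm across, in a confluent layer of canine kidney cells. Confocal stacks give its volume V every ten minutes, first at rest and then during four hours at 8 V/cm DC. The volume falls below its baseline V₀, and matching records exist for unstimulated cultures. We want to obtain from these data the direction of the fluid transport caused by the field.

Conservation of volume gives dV/dt = B + Q − L, where B is resting inflow, Q is field-driven inflow and L is leakage. Subtracting the sham cancels B and leaves Q − ΔL, where ΔL is the extra leakage under stimulation.

The field also drives the surrounding sheet at speed u, probably disrupting the rim and raising ΔL. Whenever ΔL exceeds Q, inward transport looks outward. Averaging retains this bias, and measuring u does not supply ΔL. We must therefore bring u near zero.

Titrate LY294002, a PI3K inhibitor, on flat sheets at 8 V/cm, starting near 25 µM, since excess reverses migration. Remove silicone stencils, preincubate for an hour and perfuse continuously at that dose. Run field and sham with and without drug. Measure u around each dome, retaining those below a common cutoff chosen from sham motion, blind to volume.

For these drug-treated domes, calculate D = mean(V/V₀) under field − mean(V/V₀) under sham. Barring other leaks, D has the sign of Q, and should be positive. Rim failure is hypothetical and the drug may alter Q, so infer only direction.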